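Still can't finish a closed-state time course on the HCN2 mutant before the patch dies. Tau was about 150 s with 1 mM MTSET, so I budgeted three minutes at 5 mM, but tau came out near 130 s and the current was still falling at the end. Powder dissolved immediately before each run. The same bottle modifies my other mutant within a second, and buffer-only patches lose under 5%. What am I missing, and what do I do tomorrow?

Your best bet is that the cysteine reacts only during a rare conformational excursion, and you are timing that excursion. Fivefold more MTSET should have cut tau to 30 s. Your two values instead extrapolate to a floor near 125 s, so more reagent won't help, and three minutes gets you only 75% of the way.

There are three versions of a slow step worth separating:

- The channel exposes the site at the holding potential, through occasional openings or a closed-state rearrangement. If openings are responsible, holding 30 to 40 mV more positive or removing any cAMP may slow modification.
- Your test pulses expose it, if MTSET is present during them. Loss will then track pulse number. Apply reagent only between pulses, after deactivation is complete, and wash before testing.
- Modification is fast, but the current responds slowly. The decline will then continue after washout, and you should measure the settled effect of brief exposures.

Saturable MTSET binding before reaction could also do this, so try another MTS reagent if these tests are uninformative.

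Tomorrow, start with 1 mM for 60 s without pulsing, wash, and test immediately and a minute later. About a third of the full effect, stable after washout, supports slow exposure at rest. Much less implicates the pulses, and a continuing decline indicates a delayed response.

For the time courses, you don't need to wait for the plateau. Collect two minutes of closed-state exposure, then finish the reaction with MTSET during hyperpolarization, provided opening speeds it up. Fix that endpoint in the fit, since a free plateau makes tau unreliable in records this short. If opening doesn't help, pool single exposures across patches and take the endpoint from your longest survivors.

Then try 0.1 and 0.3 mM, where I'd expect taus of roughly 375 and 210 s. If the ceiling holds, report about 0.008 per second as a limiting first-order rate.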